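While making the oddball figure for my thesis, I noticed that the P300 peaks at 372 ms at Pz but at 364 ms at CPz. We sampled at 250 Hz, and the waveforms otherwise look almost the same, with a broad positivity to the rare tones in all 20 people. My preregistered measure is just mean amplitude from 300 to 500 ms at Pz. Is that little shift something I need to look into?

No, that's entirely normal. At 250 Hz, 8 ms is just two samples, and the top of a broad P300 is flat enough for a little noise to move the peak that far. Small real latency differences between neighbouring sites are common too. Both peaks sit well inside your 300 to 500 ms window, so run the mean amplitude analysis at Pz as preregistered.

For the figure, I'd do two things:

- Plot the rare and standard waveforms at Pz with the window shaded, so readers see exactly what you measured.
- Add a scalp map of the rare minus standard difference over that window, if you have enough electrodes.

In the text, "a broad centroparietal positivity peaking at about 370 ms" covers both sites.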